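On some mass spectrometers, the collision energy that breaks peptides into identifiable pieces defaults to 30. Certain highly charged peptides do best in the mid-teens, probably because a loosely held proton makes them fragile. At the default they seem hard to detect. A uniform setting can handicap some of the things being compared, and this applies to data analysis too.

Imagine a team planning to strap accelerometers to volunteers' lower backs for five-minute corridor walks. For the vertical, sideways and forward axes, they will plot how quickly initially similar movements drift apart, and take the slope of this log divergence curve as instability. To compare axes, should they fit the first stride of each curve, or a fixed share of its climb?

The axes, like the peptides, may have different working ranges, and one stride would be their common dial setting. Any axis whose curve flattens sooner would have its slope dragged down, and look steadier than it is.

Treadmill force plates give grounds for suspicion. There, the fast climb lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for sideways centre of pressure, and longer for the fore-aft direction. How often a waveform repeats doesn't predict this. Trunk sensors may behave differently, so the team should first plot each curve to its plateau. If the bends differ, the second option is the sensible one: fit from 10% to 90% of the climb, after checking that a long, gradual tail doesn't supply most of the height.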